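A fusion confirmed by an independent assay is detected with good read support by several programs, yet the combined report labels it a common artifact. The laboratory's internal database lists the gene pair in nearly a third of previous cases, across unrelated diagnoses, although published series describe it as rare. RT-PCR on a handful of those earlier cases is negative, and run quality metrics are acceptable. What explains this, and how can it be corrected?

Most likely the database counts a gene pair whenever any program reports it, so one noisy program's false calls make a real fusion look like a common artifact, however many programs agree in this case. High frequency across unrelated diagnoses and negative RT-PCR suggest the earlier calls are false, and run metrics would not reveal that.

The quickest test is to split the earlier calls by program. Then compare the confirmed case with 10 to 20 earlier ones for breakpoints, orientation, unique junction reads and run date. The pattern separates three causes, likeliest first.

1. The earlier calls are alignment or transcriptional noise, mostly from one program. Expect few reads, with junctions in repeats or homologous sequence, or read-through between neighboring genes. The frequency should collapse when you require agreement between programs. If it doesn't, they may share an error, so realign those reads with BLAT, then blacklist only the offending breakpoints.
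2. The database counts evidence that should never have qualified, such as discarded calls, single reads or repeat analyses of one sample. Here the frequency collapses when you count each patient once and require, say, three unique junction reads. Rebuild it on that basis.
3. The earlier calls come from contamination or index hopping. These show an identical, authentic junction at trace levels, clustered in batches containing a strong positive or control. Use unique dual indexes, separate pre- and post-PCR work, and remove the affected entries.

If the pattern is unclear, check that the RT-PCR primers could amplify the junctions called in the earlier cases, since an assay for different exons would be negative regardless. Then test freshly extracted RNA from a few with junction-specific primers, using the confirmed case as the positive control.

Report the present fusion on the strength of its confirmation, with the override documented. For a lasting fix, store each program's calls with breakpoint and orientation, and count a patient only when programs agree within a sample, say two of three or three of seven. Filter new cases on agreement before frequency, discounting a program's vote for pairs that it alone calls often. Send known pathogenic fusions, or calls with support far above background, to manual review whatever their frequency. The right thresholds depend on your programs, so verify the change on known positives and negatives, repeating with the known fusion exemption off to see whether an unlisted driver would survive. Then revisit any strongly supported earlier calls, because a true case may have been dismissed among them.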